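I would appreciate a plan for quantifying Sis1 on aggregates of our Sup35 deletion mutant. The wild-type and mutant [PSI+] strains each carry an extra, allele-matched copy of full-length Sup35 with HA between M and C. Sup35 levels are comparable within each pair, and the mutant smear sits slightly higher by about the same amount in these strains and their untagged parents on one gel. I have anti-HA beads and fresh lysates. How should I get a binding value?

You can go straight to the pull-downs. The tracer to worry about is a co-expressed prion-domain fragment, which can cancel the size difference being investigated. Yours is full length and preserves the shift seen in the untagged parents, so it is suitable as it stands.

Capture HA from equal amounts of lysate, using the untagged parents to measure background on the beads. Blot the eluates for Sup35 and Sis1, keep both signals within the linear range, and subtract that background.

From each lysate, also heat one aliquot in SDS at 53°C and another at 100°C. Run them on an SDS-polyacrylamide gel and divide the first Sup35 signal by the second to obtain the soluble fraction, s.

Calculate binding as co-captured Sis1 / [captured Sup35 × (1 − s)]. The correction matters because the beads also collect soluble Sup35, whose share may differ between strains. Repeat with independent cultures, and report the mutant's value relative to wild type with its uncertainty.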